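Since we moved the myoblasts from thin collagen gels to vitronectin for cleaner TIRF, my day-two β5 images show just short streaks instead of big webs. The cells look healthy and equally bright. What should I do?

Most likely it's the coating. C2C12 myoblasts build webs within one to three days on fibrillar collagen I, but on vitronectin β5 starts in focal adhesions, and large webs can take about ten days. Co-stain for vinculin and stonin1: vinculin-positive streaks confirm this, whereas stonin1-positive ones suggest small non-focal adhesions that need longer.

I'd go back to collagen, spread very thinly because TIRF reaches only 100 to 200 nm. Spread cold, neutralised collagen over chilled coverslips, leave on ice for five minutes, set for 30 minutes at 37 °C and keep wet.

Why collagen works is unclear, so test any gel-free alternatives alongside it, keeping serum and seeding density constant:

1. Try glass with adsorbed collagen I (about 50 µg/ml for an hour, then rinsed), though it may not act like fibrils.
2. Try uncoated glass, letting serum supply the vitronectin.
3. Dilute your vitronectin fivefold and twentyfold.

Image on days two and four, seeding sparsely enough to avoid confluence. If only gels produce webs and TIRF stays poor, use confocal.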